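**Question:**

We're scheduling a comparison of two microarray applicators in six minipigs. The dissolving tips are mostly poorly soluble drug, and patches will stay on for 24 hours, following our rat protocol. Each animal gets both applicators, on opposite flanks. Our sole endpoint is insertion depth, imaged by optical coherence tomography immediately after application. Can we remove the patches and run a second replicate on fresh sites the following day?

**Best answer:** A rodent timetable in a larger animal gives me pause, because a process that runs slower than expected can be halted early and recorded as a failure. That may well happen to your tips. In living minipig skin they can take days to dissolve, so next-day removal may leave almost no depot, and a delivery study would underrate the patch.

For that to bias a result, though, the measurement must depend on what happens during wear. Your images are taken at the start. Whether the tips later dissolve or come out on the backing can't change the depth already recorded.

Keep the 24-hour removal and run the second replicate the next day. Randomise applicators to flanks, use fresh sites as planned, and analyse the depth differences within each animal.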